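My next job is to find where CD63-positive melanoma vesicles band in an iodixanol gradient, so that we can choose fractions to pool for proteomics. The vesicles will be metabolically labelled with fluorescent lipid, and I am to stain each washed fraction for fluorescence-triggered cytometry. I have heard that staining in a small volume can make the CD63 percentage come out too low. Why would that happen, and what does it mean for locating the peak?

The cause is not settled. A high concentration of vesicles is the most probable reason, although too little antibody for each vesicle could also account for it. I can plan from the behaviour without choosing between them.

For at least one pairing of antibody and melanoma line, 1 × 10^7 labelled vesicles stained at 10 µg/mL give about a fourfold lower CD63 percentage in 25 µL than in 100 µL. Dropping to 2.5 × 10^6 vesicles in the small volume raises the percentage. Doubling the antibody does not do so significantly, so I could not rely on a flat titration curve.

The dependence on input is what threatens my gradient. If I stained an equal small portion of every fraction, the richest fractions could be undercounted most. That could flatten or displace the apparent peak, and we might pool the wrong material. My procedure will be as follows.

1. I will count the lipid-labelled vesicles in each washed fraction on the cytometer, since that is the count the recipe refers to.
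2. I will take 1 × 10^7 from each and stain in a final 100 µL with 1,000 ng of anti-CD63. This both dilutes the vesicles and supplies more antibody for each. Fractions too sparse to provide that input will be flagged as not directly comparable.
3. I will incubate for 45 minutes at room temperature before fixing, with matched isotypes and uniform washing and acquisition dilution.
4. I will multiply each positive proportion by that fraction's total labelled count, and plot the resulting number of detectable CD63-positive vesicles against density.

Our clone may not share the problem. Before shrinking later runs, I will split one rich fraction into triplicates at 25 and 100 µL, with the same input, antibody concentration and handling, and require the percentages to agree. For this gradient, I will choose the pool from the 100 µL profile.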